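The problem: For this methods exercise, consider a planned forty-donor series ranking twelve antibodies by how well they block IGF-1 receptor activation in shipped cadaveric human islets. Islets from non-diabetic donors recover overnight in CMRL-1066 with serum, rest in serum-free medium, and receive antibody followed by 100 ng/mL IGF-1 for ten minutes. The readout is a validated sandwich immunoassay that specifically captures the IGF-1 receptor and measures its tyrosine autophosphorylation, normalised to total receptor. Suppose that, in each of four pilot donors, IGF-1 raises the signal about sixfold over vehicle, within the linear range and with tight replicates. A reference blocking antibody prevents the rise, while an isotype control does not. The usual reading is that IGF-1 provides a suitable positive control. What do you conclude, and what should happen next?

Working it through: A sixfold rise in four donors looks convincing, but I want to know whether anything else in the well could produce it or distort a ranking built on it.

IGF-1 at 100 ng/mL is about 13 nM, enough to engage hybrids of the insulin and IGF-1 receptors and perhaps a little insulin receptor. That would trouble me with an Akt readout or a phospho-antibody blot that could not tell the receptors apart. Here the IGF-1 receptor is specifically captured, and the reference antibody prevents the rise. Any captured hybrids are part of the native receptor population that the candidates need to block.

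The islets themselves secrete insulin into the resting medium, and enough insulin can activate the IGF-1 receptor. Serum carried over from recovery could also bring IGFs and their binding proteins. These would tend to raise the baseline or soak up the stimulus, yet the pilot shows a wide, linear window with all of them already in play. The same observation answers my worry that isolation enzymes or shipping might have left too little working receptor.

Then I come to the antibodies, which are large, bivalent proteins. They could penetrate islets slowly, but the reference reaches essentially all the receptor responsible for the rise. Some nonspecific effect of immunoglobulin could suppress the signal, but the isotype control does not. A candidate might drive receptor internalisation or stay bound in the lysate and hinder capture. Normalisation should largely absorb a change in the amount captured, and a severe case would show in the total receptor values already being collected. Nothing stated suggests that this is happening.

Could four donors be unrepresentative of forty? Some later preparations may respond less well, but all four responded similarly, and each donor's vehicle and IGF-1 values will show the window available for comparing antibodies in that preparation.

None of these possibilities gives me grounds to alter the design. I am confident that IGF-1 is a suitable positive control for this readout, and I would start the forty-donor series as planned.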